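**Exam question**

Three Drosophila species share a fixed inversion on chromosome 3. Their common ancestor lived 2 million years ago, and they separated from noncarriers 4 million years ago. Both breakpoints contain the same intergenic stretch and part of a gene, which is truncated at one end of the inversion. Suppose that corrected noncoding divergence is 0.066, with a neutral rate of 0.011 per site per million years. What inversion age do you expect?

**Model answer**

Divergence dates the copying of a sequence, so it dates another event only if the two coincided. When an inversion splits an older tandem pair, they did not, and the estimate is too old. That history typically leaves two complete genes and can give a date earlier than the carriers' origin.

Here the shared intergenic DNA and truncated gene indicate an arbitrary segment, copied during repair of the staggered breaks that produced the inversion. The ordinary calculation gives T = 0.066/(2 × 0.011) = 3 million years, within the 2 to 4 million allowed by the species. Structure and timing agree, so report about 3 million years.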